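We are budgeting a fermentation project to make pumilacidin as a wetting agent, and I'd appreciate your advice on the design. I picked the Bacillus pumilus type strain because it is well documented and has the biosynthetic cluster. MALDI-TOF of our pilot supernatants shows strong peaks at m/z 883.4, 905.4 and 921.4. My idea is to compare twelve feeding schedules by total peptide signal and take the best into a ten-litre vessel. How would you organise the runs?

Ranking those spectra would probably select a feeding schedule for bacillibactin. Your three peaks fit its protonated, sodium and potassium ions, which are common in supernatants. Pumilacidin is mostly cell-associated, and your chosen strain may yield none that you can detect, even with the cluster present.

Settle the strain before booking the vessel:

1. Obtain a demonstrated pumilacidin producer and grow it beside yours and several other isolates. Use LB, tryptic soy and glucose–glutamate media, with harvests spanning about 8–72 hours.

2. Keep the cells and extract their surfaces in 50% acetonitrile plus 0.1% trifluoroacetic acid. Spot the supernatants separately.

3. Seek a series with 14 Da spacing around m/z 1050–1150, verifying it through blanks, adducts and fragmentation.

4. If yours stays negative while the control works, confirm its protein fingerprint, document nondetection for those conditions and switch to a producing strain.

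Then compare feeds using a calibrated pumilacidin assay that includes the cells. Why the type strain lacks the product is unresolved, so do not budget on feeding restoring it.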